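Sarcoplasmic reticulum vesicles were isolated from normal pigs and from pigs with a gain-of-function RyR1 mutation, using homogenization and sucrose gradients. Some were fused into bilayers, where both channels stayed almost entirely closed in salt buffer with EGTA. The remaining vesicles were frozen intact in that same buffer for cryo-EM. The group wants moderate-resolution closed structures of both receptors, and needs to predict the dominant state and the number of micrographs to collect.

Rapid freezing approximately samples the states that channels occupy just beforehand. For two states, the open fraction is 1/[1 + exp(E)], where E is the free energy of opening in units of kT. On a grid, E equals its bilayer value minus any bias toward opening contributed by the preparation.

That bias matters when receptors are solubilized in CHAPS with lipid. It can then tip a sensitized mutant mostly open while matched wild type stays closed, and mildly stimulated recordings become the better predictor. Here, however, the vesicles were frozen intact. The receptors never met detergent, remain in their own membrane and share the recording buffer. There is no detergent term to subtract, so the resting recordings are the appropriate guide.

The usual calculation therefore applies.

1. Take the resting open probability as the estimate of the open fraction. It is near zero for both genotypes, so the closed fraction f is near one.

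2. Count usable particles per micrograph, p, in a pilot collection. Do this for each sample, since receptor density and ice thickness vary.

3. Note that M micrographs supply M × p × f closed particles. Setting this equal to the required number N gives M = N/(p × f), which here reduces to about N/p. If the target were 30,000 particles at five per image, the group would need about 6,000 micrographs per genotype, plus its normal margin.

4. Use the same grid support and processing for both samples, so that differences can be attributed to the mutation.

5. Classify as usual, and confirm closure from the inner helices and gate radius as far as resolution permits.

6. Compare the two closed maps directly.

The group should expect closed majorities and book accordingly. Nothing here calls for extra stimulated recordings, a modulator or additional time to find a rare closed class.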